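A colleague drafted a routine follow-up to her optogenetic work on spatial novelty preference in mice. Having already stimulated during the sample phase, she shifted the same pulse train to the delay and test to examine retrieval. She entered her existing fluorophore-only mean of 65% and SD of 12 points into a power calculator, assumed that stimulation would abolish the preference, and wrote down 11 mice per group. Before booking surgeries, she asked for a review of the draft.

Most people would start with the old control mean, since mice without opsin seem to have no reason to care when the laser runs. Yet they can still see it. Controls that prefer the novel arm after illuminated sampling can fall to chance when the delay and test are illuminated, even at powers too low for appreciable heating. Flashes may compete with the brief, unrewarded exploration being scored. The evidence is thin, distraction is unproven, and the contributions of delay and test light have not been separated, so she should check on her own rig.

The draft needs these revisions, of which the first and third matter most.

1. Replace 65% with a working assumption of 50–55% until there are data for the new timing.

2. Cover the connector and implant, and accustom the mice to flashes outside the maze. Neither measure is a proven cure.

3. Pilot tethered, opsin-free mice with no light, sample light, and delay-plus-test light, using separate groups or counterbalanced sessions weeks apart. Continue only if the last condition is clearly above 50%.

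4. Recalculate from that condition. The expected difference is D = f × (control mean − 50), where f is the fraction of preference removed. About 16 × SD²/D² mice per group gives 80% power at a two-sided 5% level. With her assumptions, a baseline of 55% turns 11 mice into 93. At 50%, no number is enough.

5. Redesign if the pilot stays near chance. Sample-phase stimulation can still address encoding. Novel-object recognition or rewarded T-maze alternation can address retrieval, although they measure somewhat different processes.

6. In the final analysis, test controls against chance for each schedule before comparing groups. If every group sits at chance, report a failed assay, because that outcome shows neither impaired nor spared retrieval.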